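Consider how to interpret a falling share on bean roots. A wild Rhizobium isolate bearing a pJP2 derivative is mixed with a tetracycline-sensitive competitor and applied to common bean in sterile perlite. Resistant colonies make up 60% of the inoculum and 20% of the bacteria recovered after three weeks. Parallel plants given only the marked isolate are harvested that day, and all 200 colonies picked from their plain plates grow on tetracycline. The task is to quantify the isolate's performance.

The natural first move is to treat the resistant fraction as the isolate's share, and here that is correct. It misleads when a strain loses its plasmid without selection, as some wild isolates do even when RK2 par genes are present. The resulting sensitive cells are then mistaken for the competitor. In this case, the singly inoculated plants show essentially complete retention in the same strain, on the same host, over the same period. The counts can be used as they are, and the sensitive colonies need no further identification.

The competitive index compares the final ratio of the strains with their initial ratio. Writing p for the marked isolate's final share and p₀ for its initial share, it equals [p/(1−p)]/[p₀/(1−p₀)]. The final ratio is 0.20/0.80, or 0.25, and the initial ratio is 0.60/0.40, or 1.5. The index is therefore about 0.17.

In practice, one calculates this for each plant and estimates uncertainty on a logarithmic scale. The marked isolate has a roughly sixfold disadvantage in root colonisation under these conditions.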